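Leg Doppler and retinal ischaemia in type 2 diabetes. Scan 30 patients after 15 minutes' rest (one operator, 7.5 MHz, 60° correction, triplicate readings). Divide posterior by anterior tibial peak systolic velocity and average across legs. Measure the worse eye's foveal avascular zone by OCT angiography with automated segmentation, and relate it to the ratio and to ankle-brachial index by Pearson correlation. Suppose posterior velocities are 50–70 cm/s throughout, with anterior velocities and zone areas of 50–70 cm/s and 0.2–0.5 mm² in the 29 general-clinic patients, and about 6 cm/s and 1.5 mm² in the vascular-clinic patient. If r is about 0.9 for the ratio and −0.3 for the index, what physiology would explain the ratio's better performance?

Pearson correlation weights each patient by distance from the means, so one point far out on both axes can determine the result. A ratio readily creates such a point when its denominator becomes small. Here the 29 general-clinic patients have ratios between about 0.7 and 1.4, while the vascular-clinic patient has a ratio near 10 and an avascular zone three times the next largest.

Could that patient alone give r of 0.9? Suppose the other 29 show no association, with zone areas averaging 0.35 mm² and a standard deviation of roughly 0.09. Adding a point at 10 and 1.5 mm² gives r of roughly 0.9 anyway.

No physiological advantage is therefore needed to explain the ratio's performance. The line essentially joins one cluster to one person, who probably has severe anterior tibial disease alongside macular ischaemia. That patient's ankle-brachial index could be unremarkable, because it normally uses the higher ankle pressure and the posterior tibial artery is still flowing well. The index then gets no comparable boost. Triplicate readings improve precision but do nothing about this leverage.

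Plot the data, check that patient's Doppler trace and retinal segmentation, and report both correlations without that patient, along with Spearman coefficients for all 30. Expect the ratio's correlation to fall sharply. Establishing whether it tracks retinal ischaemia, or outperforms the index, would require more patients with intermediate and severe arterial disease.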